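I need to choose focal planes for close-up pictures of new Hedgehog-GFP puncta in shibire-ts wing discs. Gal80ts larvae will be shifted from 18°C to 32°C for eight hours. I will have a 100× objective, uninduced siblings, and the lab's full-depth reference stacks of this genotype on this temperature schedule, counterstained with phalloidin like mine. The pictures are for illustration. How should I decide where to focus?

Autofluorescent specks might pass for puncta, but the uninduced siblings will show me that background.

The natural shortcut is to take my bearings from earlier images. That goes wrong when reference and specimen have been accumulating material for different periods. Blocked discs with constitutive Hedgehog show basal membrane buildup, perhaps from old protein or extra dose, and would steer me away from the apically biased puncta of freshly induced discs.

Here there is no such mismatch. The same genotype and schedule mean that the references also show eight hours of new protein. I will find the puncta-rich levels in their XZ views, probably apical and subapical, and photograph those levels in my discs.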